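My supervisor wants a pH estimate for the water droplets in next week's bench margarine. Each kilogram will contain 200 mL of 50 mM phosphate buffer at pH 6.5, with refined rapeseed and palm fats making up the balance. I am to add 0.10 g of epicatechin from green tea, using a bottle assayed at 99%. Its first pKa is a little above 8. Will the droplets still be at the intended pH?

I expect them to stay near pH 6.5. I would distrust a catechin-based estimate for a commercial blend in weakly buffered water, because the rest of the powder might contain stabilising acid and pull the pH two or more units lower. My bottle holds purified epicatechin, so the named compound is effectively the whole addition. The ordinary calculation applies: 0.5 g/L is about 1.7 mM, and no more than a few percent ionises at this pH. That is negligible against 50 mM phosphate. I will report 6.5 and proceed.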